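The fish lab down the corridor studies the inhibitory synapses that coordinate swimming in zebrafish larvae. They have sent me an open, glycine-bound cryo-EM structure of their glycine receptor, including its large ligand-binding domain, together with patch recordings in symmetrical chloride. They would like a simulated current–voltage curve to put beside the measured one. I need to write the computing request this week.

The item I must not cut from this request is about 4 µs of simulation that produces no current at all. An open gate does not tell me whether chloride can reach it. The gaps between the ligand-binding subunits may be the main entrances, and restraining an overly compact model would keep them narrow. Entry from outside could fall severalfold, bending the curve artificially. Because chloride is negative, poor entry would appear as weak outward conventional current.

The request will cover three stages.

First, I let the receptor settle. Backbone restraints stay at 5 kcal/mol/Å² for 5 ns and fade over 20 ns, followed by 25 ns of free equilibration. Four independent 1 µs trajectories follow, with the field off and the backbone free. Only glycine is tethered, by distance restraints of about 0.25 kcal/mol/Å².

Second, I pick structures. Once domain RMSDs, pore water content, and the pore, apical and side-opening radii have levelled off, I choose two or more hydrated snapshots with representative side openings. Conductance varies between frames, so the choice precedes any current calculation. If the pore always collapses, I could hold just the pore while the outer domain relaxes, although that fallback is untested.

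Third, I measure. Each snapshot becomes its own backbone reference at 5 kcal/mol/Å², which stops the field from distorting it. The deposited structure runs alongside. Every system gets at least three 150 ns replicates at 0, ±100 and ±250 mV, with spare time for sparse crossings. The field is voltage divided by box height, and current is net charge moved divided by time. I fit each polarity separately and compare both slopes and their ratio with the patches.

The evidence for this remedy comes from a cation channel, so I will promise only a possible improvement and check it against the deposited control.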